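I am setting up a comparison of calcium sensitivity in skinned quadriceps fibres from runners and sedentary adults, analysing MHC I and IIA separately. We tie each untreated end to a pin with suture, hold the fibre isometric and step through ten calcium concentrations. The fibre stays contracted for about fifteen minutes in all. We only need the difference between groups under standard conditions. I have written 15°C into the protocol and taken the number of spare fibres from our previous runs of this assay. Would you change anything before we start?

I would go ahead as written. Worry about fast fibres becomes misleading when it drives cooling or heavy oversampling in a brief, well-protected experiment. Both types generally last about three minutes at 37°C if their ends are glutaraldehyde-fixed, they first contract at 15°C and their length barely changes. Your fibres have unfixed ends and contract for five times as long, so you have no grounds to expect that survival in a warm bath. The conventional temperature suits your question.

Use the same sarcomere length throughout, and interleave fibres from the two groups. Record maximal tension before and after each calcium series, and apply your established rundown limit. Fit relative tension to 1/[1 + 10^(h × (pCa − pCa50))], where h is the Hill coefficient and pCa50 gives half-maximal tension. Compare pCa50 within each fibre type, treating donor as a random effect.

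Your previous runs are the right guide to losses. Divide each target by the recorded usable fraction and by that type's abundance, then prepare the larger number. State that the conclusions apply at 15°C.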